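Dear Tomas,

Anyone piecing genes together from RNA sequencing reads would expect light trimming to be safest, since it keeps the most data. For some assembly programs it is. Another recovers far fewer genes that way, probably because residual errors confuse it, and does much better on strictly trimmed reads.

Something similar arises when recorded brain cells are compared with simulated ones for the clarity of a geometric activity pattern. Analyse only the most active moments and the recordings win. Sample at random and a simulation lacking oscillations wins. In both cases a processing choice, applied evenly, favours whichever entrant it happens to fit.

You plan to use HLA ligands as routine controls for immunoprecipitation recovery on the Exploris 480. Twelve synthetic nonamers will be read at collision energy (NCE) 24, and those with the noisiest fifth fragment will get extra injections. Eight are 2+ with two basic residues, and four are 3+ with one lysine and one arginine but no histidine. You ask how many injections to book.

Your peptides are the entrants, and 24 is the even-handed choice. It is near the usual range for the eight. The four have one more proton than their side chains can hold, which probably lets them shatter at little energy. Their long fragments may be faint and therefore noisy, so you would book repeats that you needn't run. Fortunately, whereas the brain comparison has to be reported under both rules, you can simply give each precursor its own setting.

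Easing down from 30 to 24 may not go nearly far enough. A precursor with more charges than arginines, lysines and histidines can do best in the mid-teens, fifth fragment included. That may be ten units below its 2+ form, though the evidence for that gap is thin. Sweep from 4 to 42 by twos, counting only fragments of three residues or more. Confirm that the fifth-ranked signal falls on both sides of your chosen energy, then measure the scatter there and book accordingly.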